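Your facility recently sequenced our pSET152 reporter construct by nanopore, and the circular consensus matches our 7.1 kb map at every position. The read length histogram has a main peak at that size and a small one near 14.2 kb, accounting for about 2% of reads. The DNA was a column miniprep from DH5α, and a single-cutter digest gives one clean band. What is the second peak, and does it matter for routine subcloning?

The second peak is almost certainly a plasmid dimer, and at 2% it doesn't matter for routine subcloning. Two copies joined head to tail give reads of twice the length, the same consensus and the same 7.1 kb band after a single cut. A little dimer is common even in recA strains such as DH5α. Some of those reads could also be two monomers recorded as one, which is equally harmless.

Use the prep as it is, since digestion releases identical fragments from both forms. If a later prep is dominated by dimer, retransform about 1 ng, run uncut minipreps from a few colonies beside this one, and keep a clone that is mostly supercoiled monomer. Nicked monomer also runs slowly, so an upper band alone doesn't prove a dimer.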